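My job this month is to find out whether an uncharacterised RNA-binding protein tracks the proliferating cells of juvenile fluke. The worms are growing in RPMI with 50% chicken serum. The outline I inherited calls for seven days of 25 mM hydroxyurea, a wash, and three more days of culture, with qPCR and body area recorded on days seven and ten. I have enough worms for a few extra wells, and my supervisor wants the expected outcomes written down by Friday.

My first instinct is to write "down on day seven, back on day ten", but that assumes the cells start dividing again. At this dose they may well not, even though the worms gain about a fifth in area. I could watch them grow, see no rebound, and wrongly drop a real neoblast gene.

The extra wells should therefore go to measuring proliferation. I will give separate worms a final 24-hour EdU pulse at each time point, because continuous labelling also marks descendants. I need untreated worms of both ages, fresh hydroxyurea daily because it is unstable, and nanos and argonaute on the qPCR plate. Every readout gets divided by its age-matched control.

For Friday, I will predict that a neoblast transcript falls with the markers and stays low for as long as they and EdU do. A rebound on its own would suggest growth or stress relief.

This expectation has little evidence behind it and does not mean the cells are permanently lost. If my supervisor wants a rebound test, I must first pilot milder exposures and longer washouts, and see labelling return.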